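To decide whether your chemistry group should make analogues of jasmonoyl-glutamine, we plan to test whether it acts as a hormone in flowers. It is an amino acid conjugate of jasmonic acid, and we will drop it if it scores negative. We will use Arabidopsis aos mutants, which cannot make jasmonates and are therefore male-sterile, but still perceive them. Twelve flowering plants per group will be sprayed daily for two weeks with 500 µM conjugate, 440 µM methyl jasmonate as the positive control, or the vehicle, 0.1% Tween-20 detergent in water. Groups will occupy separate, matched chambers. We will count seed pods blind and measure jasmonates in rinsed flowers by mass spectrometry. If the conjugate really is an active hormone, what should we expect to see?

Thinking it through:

An active jasmonate restores fertility in aos plants only if it reaches the stamens during a short window, while the buds are still closed. Timing should not trouble you, because two weeks of daily spraying will catch many buds at that stage. Nor should methyl jasmonate vapor rescue the other groups, since they occupy separate chambers.

Delivery is harder to dismiss. Methyl jasmonate is uncharged, fat-soluble and volatile, so it crosses waxy cuticle and can enter buds as a vapor. Jasmonoyl-glutamine is nonvolatile, with a polar side chain and a free carboxyl group whose pKa should be around 3.5. At pH 5.5, only about one molecule in a hundred would be uncharged. Tween improves wetting, but does not ensure passage through the sepals. Your similar spray concentrations could therefore produce very different doses at the stamens, and the positive control could work perfectly while the conjugate never arrives.

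Mass spectrometry only partly resolves this. Rinsed flowers can retain compound in their cuticle or between their sepals, so detecting it would not prove that it reached responsive cells. The measurement helps more with the opposite risk, in which the conjugate is cleaved to jasmonic acid and converted into the known hormone jasmonoyl-isoleucine. Because aos plants make none themselves, finding that hormone would warn you that any rescue might be indirect.

Even if the conjugate is a real hormone, I think you are more likely than not to see good pod set with methyl jasmonate and few or no filled pods with either conjugate or vehicle. You should not drop it on that result. Add a jasmonoyl-isoleucine group as a control with a similar entry problem, and apply both conjugates directly inside gently opened buds, with matching vehicle treatment. A negative begins to count against your compound only when jasmonoyl-isoleucine restores fertility by the same route.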